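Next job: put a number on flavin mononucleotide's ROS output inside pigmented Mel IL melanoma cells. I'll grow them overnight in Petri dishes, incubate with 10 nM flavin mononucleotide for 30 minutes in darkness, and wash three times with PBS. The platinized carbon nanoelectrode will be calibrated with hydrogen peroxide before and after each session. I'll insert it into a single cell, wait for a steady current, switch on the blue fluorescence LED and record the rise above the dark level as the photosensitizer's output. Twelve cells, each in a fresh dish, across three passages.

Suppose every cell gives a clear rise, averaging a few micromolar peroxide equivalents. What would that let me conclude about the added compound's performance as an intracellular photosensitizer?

Your dark baseline removes whatever is there before illumination, but everything the LED switches on gets credited to the added flavin. These cells contain melanin, which absorbs blue light and can generate superoxide and peroxide. They also contain their own flavins, roughly at micromolar levels or above, though largely protein-bound.

Against that, you're adding 10 nM for half an hour and then washing. Even tenfold accumulation would give only 0.1 µM. Flavin can cycle, so a contribution is possible, but it would have to outperform a far larger pool of native absorbers to dominate. Light might also shift the electrode current directly. That is probably smaller, but peroxide calibration doesn't test it.

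You could conclude that illumination produces a signal of a few micromolar peroxide equivalents in these cells, but nothing yet about the added compound's performance. I'd expect untreated Mel IL cells to give much the same rise. Run vehicle-treated cells matched for passage, pigmentation, washing and illumination, plus the electrode in illuminated buffer. Only the excess over vehicle belongs to the added flavin. Include a dose series up to roughly 10–100 µM, since the excess at 10 nM will probably be undetectable.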